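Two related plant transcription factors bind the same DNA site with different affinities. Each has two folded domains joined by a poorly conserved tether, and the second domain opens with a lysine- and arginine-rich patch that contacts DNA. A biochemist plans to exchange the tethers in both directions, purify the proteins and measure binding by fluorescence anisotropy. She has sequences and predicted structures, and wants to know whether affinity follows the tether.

Treat each basic patch as an indivisible unit and cut outside it, even if the hybrids differ in length from their parents.

The reason follows from what the titration measures. The change in binding free energy is:

ΔΔG = RT ln(Kd of hybrid / Kd of recipient).

This includes every alteration in the hybrid, so it reports on the tether only if nothing else changed.

Suppose protein A's patch has n + 1 residues and B's has n. Counting back n residues from the conserved far end reaches the start of B's patch but leaves one of A's basic residues on the tether side. After the exchange, B has gained a positive charge beside the DNA and A has lost one. Both affinities may shift, apparently following the tether, although part of the binding element moved too. Alignment software can make the same assignment.

To remove that second change, proceed as follows:

1. Superimpose the models and start each tether after the first domain's last structurally equivalent residue.
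2. Identify the complete patch independently in A and B, even where it precedes the annotated domain.
3. Anchor the patches to each other at both ends, opening a gap within the shorter.
4. End each donated tether immediately before its own patch, and continue from the first residue of the recipient's patch.
5. Check both seams in each hybrid. Its patch must match the recipient's in sequence, length and charge.
6. Where reasonable alignments disagree, make proteins with and without the residue. Consider a neutral substitute, which preserves spacing while removing charge.
7. Titrate the variants and parents together under identical conditions. Assign to the tether only the shift that survives the choice of boundary.

Support for this precaution comes from one pair of mouse proteins in a cell assay, so only your titrations can show its importance here. If the patches have equal lengths and clear edges, it adds little.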